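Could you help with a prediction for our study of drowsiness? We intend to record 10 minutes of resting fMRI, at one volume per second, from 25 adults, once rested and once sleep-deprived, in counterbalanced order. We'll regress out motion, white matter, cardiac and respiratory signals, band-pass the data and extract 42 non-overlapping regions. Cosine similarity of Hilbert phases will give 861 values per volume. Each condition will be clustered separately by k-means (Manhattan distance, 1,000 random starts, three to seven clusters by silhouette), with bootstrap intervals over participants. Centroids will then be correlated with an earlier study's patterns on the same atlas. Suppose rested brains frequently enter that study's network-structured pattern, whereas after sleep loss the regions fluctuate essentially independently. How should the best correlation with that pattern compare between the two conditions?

Each volume gives you a map of which regions are in phase and which are opposed. If rested brains repeatedly enter the same network arrangement, many volumes will share that map, and k-means should collect them into a cluster. Its centroid suppresses the incidental fluctuations and retains the recurring structure, so it should closely resemble the earlier pattern.

The sleep-deprived condition takes more thought, because k-means returns clusters whatever it is given. Band-pass filtering also makes phases drift slowly, so independent regions can stay aligned for several volumes by chance. Those centroids may even look structured. Could they resemble the earlier pattern enough to erase the difference?

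That would require something in the analysis to favour the particular region pairs that define the pattern. The filter and Hilbert transform act on each region separately, the regions share no voxels, and the clustering knows nothing about anatomy or the earlier result. Clustering the conditions separately also prevents rested data from shaping the sleep-deprived centroids. With independent signals, chance groupings will therefore be arbitrary with respect to real networks, and will differ among participants and bootstrap samples. The 1,000 starts improve the fit to your own data, without improving the match to the template.

Taking the best of three to seven centroids does bias the correlation upward, but only slightly. An arbitrary arrangement of 42 regions has little chance of matching a specified one, and so few attempts should give a best value of roughly 0.1, perhaps 0.2.

The best correlation should thus be clearly higher when participants are rested, plausibly 0.7 or more as a rough estimate, and reasonably stable across bootstrap samples. After sleep loss it should be small and near chance, with no centroid that convincingly reproduces the network-structured pattern.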